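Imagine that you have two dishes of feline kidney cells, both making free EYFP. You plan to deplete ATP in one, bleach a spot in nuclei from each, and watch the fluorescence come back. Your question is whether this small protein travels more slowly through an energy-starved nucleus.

A hasty report would take a lower diffusion coefficient and announce that the whole population had slowed. Yet in these cells you can reproduce a drop of about a third in the formula's D just by making a few percent of the simulated molecules slow.

Are there really such stragglers? Perhaps. Some laboratories find them and others don't, so you must check both dishes.

First, and above all, simulate the bleach you actually deliver, with its timing and each condition's nuclear outline. The usual formula pretends that nothing moves while the laser is on. Next, fit one component and look at the beginning and end of the curve. Does the fit miss in the same way in independent experiments? Does purified EYFP in viscous solution fit properly? If both answers are yes, try a second component, and keep it only if the miss vanishes.

Chromatin holding back every molecule could draw that curve too. So describe what you fitted, and give two comparisons: fast D and slow fraction.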